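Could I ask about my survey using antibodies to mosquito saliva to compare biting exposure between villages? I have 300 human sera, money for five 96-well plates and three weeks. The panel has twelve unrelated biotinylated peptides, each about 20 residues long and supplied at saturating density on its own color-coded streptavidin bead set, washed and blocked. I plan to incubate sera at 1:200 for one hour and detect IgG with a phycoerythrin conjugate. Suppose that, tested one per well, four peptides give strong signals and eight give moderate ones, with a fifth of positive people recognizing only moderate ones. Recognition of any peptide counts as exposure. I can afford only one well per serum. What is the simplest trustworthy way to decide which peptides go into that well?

Your choice depends on whether adding a peptide can cost you signal from another. Keeping only the four strong ones has a known price, since you would miss a fifth of positive people, and that fraction might differ between villages.

Would the moderate peptides dilute the strong ones? They could in a mixed ELISA coating, where peptides compete for limited surface. Yours each saturate their own bead set and are read separately, so neither density nor signal is shared. Exchange between beads should be negligible because they are washed and blocked, and biotin barely dissociates from streptavidin in an hour.

Competition for antibody is also unlikely. Unrelated peptides should mostly bind different antibodies, so one bead set should not deplete what another needs. The conjugate is shared, but in an ordinary washed assay it is in ample excess over bead-bound IgG.

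Capacity is no obstacle either. Five plates provide 5 × 96 = 480 wells, leaving 480 − 300 = 180 for blanks and controls, regardless of how many bead sets each contains.

The remaining risk comes from counting any positive peptide as exposure, because each addition gives another chance of a false positive. If twelve independent cutoffs were each 99% specific, panel specificity would be 0.99 to the twelfth power, or about 89%, which could blur village differences. That can be handled in scoring without discarding informative peptides.

Put all twelve bead sets in each well and read them individually, with no selection experiment. As the one precaution, set the cutoffs jointly using unexposed sera in some spare wells, so that the whole panel has the specificity you need. I am highly confident that each peptide will behave much as it did alone, and I expect you to retain most people who recognize only moderate ones.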